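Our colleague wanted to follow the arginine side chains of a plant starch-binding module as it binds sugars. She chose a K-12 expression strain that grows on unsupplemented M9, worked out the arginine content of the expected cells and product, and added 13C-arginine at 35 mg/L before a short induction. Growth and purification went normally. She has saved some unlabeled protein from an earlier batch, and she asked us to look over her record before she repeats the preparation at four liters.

The dose needs revisiting before she scales up. Her strain makes its own arginine, so normal growth and yield say nothing about enrichment. Her calculation trusts feedback inhibition to make the cells use the supplement instead. In BL21(DE3)-type cultures, however, labeling is a sigmoidal function of dose. It remains poor up to roughly 40 mg/L and tops 85% only around 80–120 mg/L, even in medium containing glucose and ammonium. Her batch is probably weakly labeled.

Findings differ between laboratories, and her strain may have another threshold, so she should measure it. She can grow small cultures at 40, 60, 80, 120 and 160 mg/L, feeding at an OD600 of 0.6 and inducing half an hour later. For each purified sample, she should divide the arginine Cδ–Hδ HSQC heights by those of concentrated unlabeled protein, divide again by the mean corresponding methyl ratio, and multiply by 0.011. After averaging across residues, she should fit a sigmoid and use the lowest plateau dose. If that is too expensive at four liters, she should grow less.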